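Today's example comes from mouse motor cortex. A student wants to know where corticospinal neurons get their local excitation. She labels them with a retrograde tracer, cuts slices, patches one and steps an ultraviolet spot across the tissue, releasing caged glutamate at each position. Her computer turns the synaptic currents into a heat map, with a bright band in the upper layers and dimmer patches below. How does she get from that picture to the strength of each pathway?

The essential move is to silence parvalbumin interneurons for the instant of each flash. Glutamate excites them too, and they beat the pyramidal cells to threshold. Their inhibition appears to cancel presynaptic spikes, more in some layers than others, so she could be missing a third of a pathway. Clamping at chloride reversal does nothing for a spike that never happened. Why not block GABA-A receptors? The slice becomes epileptiform.

So she injects PV-Cre mice with a Cre-dependent virus for the halorhodopsin eNpHR3.0 and waits two to four weeks. Expression reaches only half a millimeter to a millimeter, so she checks that it spans her grid.

Her bath is room-temperature ACSF with 2 mM each of calcium and magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Her pipette holds cesium gluconate, and she clamps near −60 mV. She starts with 355 nm flashes of 50 mW for 0.3–0.8 ms, visiting sites 100 µm apart pseudorandomly, one every five seconds.

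Now comes the yellow light. Through a dichroic that reflects yellow and passes UV, she floods the field with 593 nm from 7 ms before each flash to 60 ms after. How bright should it be? Labeled PV cells, recorded cell-attached, must stop firing to the flash. She maps each neuron with and without it.

She adds up EPSCs beginning between 3 and 25 ms, since anything earlier is a direct response, and subtracts spontaneous rate times mean amplitude times 22 ms. The silenced map is her answer, reported with each layer's silenced-to-control ratio. Any spike counts used for normalization need matching illumination.

She then checks two things. Near −5 mV, IPSCs starting at 2–10 ms should shrink while later ones mostly survive. The EPSC rate should also settle within about 10 ms, or she may be recruiting polysynaptic input.

Remember that unlabeled interneurons and cut axons leave her with a lower bound. The evidence is also slim and from another area, so her own paired maps must show the effect's size.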